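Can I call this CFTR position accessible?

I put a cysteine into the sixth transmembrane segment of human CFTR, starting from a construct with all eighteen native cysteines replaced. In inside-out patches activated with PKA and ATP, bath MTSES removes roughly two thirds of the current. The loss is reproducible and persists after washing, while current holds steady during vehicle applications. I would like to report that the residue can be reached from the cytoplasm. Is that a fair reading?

Most people would assign the lasting inhibition to modification of the introduced cysteine, and here that is the right reading.

It goes wrong when the starting channel has reactive cysteines of its own. C832A-CFTR, for example, is strongly and irreversibly inhibited by 50 µM cytoplasmic MTSES, and MTSET lifts its current two- to threefold whether or not PKA has acted. A persistent tripling there reveals nothing about an added cysteine, whereas responsive regulatory domain sites climb around ten- to twentyfold before PKA. Reports on that background are mixed, so anyone using it should test it themselves.

Your construct has every native cysteine replaced, which leaves the one you introduced as the channel's only thiol. Go ahead with the ordinary analysis. Subtract leak, calculate fractional inhibition as 1 − I(after washout)/I(before MTSES) for each patch, and give the mean and confidence interval beside your vehicle data and the customary parent trace. You can describe the position as accessible from the cytoplasmic side under your recording conditions.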